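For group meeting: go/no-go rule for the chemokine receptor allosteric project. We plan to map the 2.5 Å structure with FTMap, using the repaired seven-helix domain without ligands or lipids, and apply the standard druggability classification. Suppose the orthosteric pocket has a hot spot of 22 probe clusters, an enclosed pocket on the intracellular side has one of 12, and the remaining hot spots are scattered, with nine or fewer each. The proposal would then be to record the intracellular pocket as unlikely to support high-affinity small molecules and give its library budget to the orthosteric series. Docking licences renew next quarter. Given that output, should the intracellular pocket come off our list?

The standard classification wants about sixteen probe clusters in the main hot spot, so twelve would fail on a literal reading. But that threshold was calibrated largely on soluble proteins, where one principal site competes with an ordinary water-facing surface. FTMap retains only a limited number of low-energy clusters per probe, so a site's count is its share of a fixed total and depends on what else is available.

Resolution doesn't worry me much at 2.5 Å, and a collapsed pocket seems unlikely given that it is enclosed and attracts probes. Repaired side chains could shift the count a little, but the competition for probes looks more important.

Your receptor has a large orthosteric cavity taking 22 clusters. Stripping the lipids also exposes hydrophobic grooves that would normally face the membrane, and these may account for some of the scattered hot spots. Both draw probes away from the intracellular pocket without making it any worse at binding a drug. Coming second with twelve under those conditions is encouraging, and the count cannot be read as a ceiling on affinity.

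The pharmacology points the same way. Chemokine receptors including CCR2, CCR9 and CXCR2 bind potent small-molecule antagonists in an intracellular pocket, vercirnon at CCR9 being one example. That doesn't guarantee yours will, but an enclosed hot spot in the equivalent position starts with good odds.

I would keep the intracellular pocket on the list and leave its library budget in place. I am fairly confident that this output cannot justify dropping it, though high affinity remains to be demonstrated. Before the licences renew, repeat the mapping with the orthosteric cavity and lipid-facing surface masked, and run the same protocol on ligand-stripped CCR2 or CCR9 structures solved with intracellular antagonists. Base the go/no-go rule on how your pocket compares with those proven sites, since masking also changes what a count of sixteen means.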